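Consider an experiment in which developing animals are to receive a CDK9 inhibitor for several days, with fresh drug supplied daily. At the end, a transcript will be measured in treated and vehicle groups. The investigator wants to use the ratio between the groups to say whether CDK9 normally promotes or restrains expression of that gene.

Start with how the ratio arises. An mRNA's abundance, M, follows dM/dt = synthesis − decay rate × M. The final amount thus depends on how those rates have behaved over time. Reading it as simple inhibition makes two assumptions.

The first is that steady dosing gives steady suppression. In whole zebrafish larvae given 3 µM flavopiridol daily from 24 hours post fertilisation, polymerase II Ser2 phosphorylation falls but is normal three days later. Meanwhile, gata4 passes from below control to above it. Cdk9 protein rises, so feedback is a candidate explanation, as is lower drug exposure in older larvae.

The second is that steady suppression gives a steady transcript response. Yet in colon cancer cells given seliciclib or CCT068127, MCL1 mRNA drops and rebounds within a day while phosphorylation stays low.

Since either assumption can fail, any new system needs both quantities followed over time.

1. Collect treated animals and same-age vehicle controls within the first few hours and at the end. The early collection matters most, and a day can be too late.
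2. Measure phospho-Ser2 at both times, with total polymerase II if possible.
3. Measure the transcript against a validated reference, since inhibition can lower housekeeping RNAs too.
4. Calculate treated divided by vehicle for each readout at each time.
5. If the phosphorylation ratio never drops below one, establish inhibition before going further.
6. If it remains equally low and the transcript change holds, use the final sample.
7. If it recovers, or the transcript change fades, reverses or emerges only late, describe a response to prolonged exposure and leave its cause open.

When the times conflict, provisionally adopt the direction in the earliest sample with confirmed inhibition. Because these drugs can affect other kinases, follow with genetic depletion. A negative result after weak knockdown settles nothing, so measure the protein removed, and credit CDK9 when the genetic result agrees.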